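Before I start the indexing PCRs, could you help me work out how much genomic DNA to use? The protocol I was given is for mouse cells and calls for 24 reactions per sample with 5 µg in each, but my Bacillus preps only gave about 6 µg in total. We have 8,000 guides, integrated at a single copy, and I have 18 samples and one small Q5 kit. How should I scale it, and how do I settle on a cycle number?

Use about 100 ng per sample, so you have plenty. Assuming a genome near 4.2 Mb, that is roughly 22 million copies, or 2,700 per guide. The mouse protocol needs so much because that genome is about 600 times larger.

1. Measure the DNA by Qubit and dilute each prep to 10 ng/µl.
2. Set up one 50 µl Q5 reaction per sample, with 100 ng template and 0.5 µM of each primer. Eighteen samples, a pilot and a water control need about 25 reactions. If the kit is tight, 25 µl reactions will take the same input.
3. Pilot one sample at 14, 16, 18, 20 and 22 cycles, keeping the template concentration the same. Start with 30 seconds at 98°C, then cycle 10 seconds at 98°C, 20 seconds at the NEB calculator's annealing temperature and 20 seconds at 72°C.
4. Choose the lowest count giving a clear band of the right size, probably 16 to 20, and use it throughout. A larger smear or extra upper band suggests overcycling.
5. Bead clean, quantify and pool in equimolar amounts.

If your protocol uses two PCRs, start with about 12 to 15 cycles for the first and 6 to 8 for indexing, both in 25 µl to stretch the kit.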